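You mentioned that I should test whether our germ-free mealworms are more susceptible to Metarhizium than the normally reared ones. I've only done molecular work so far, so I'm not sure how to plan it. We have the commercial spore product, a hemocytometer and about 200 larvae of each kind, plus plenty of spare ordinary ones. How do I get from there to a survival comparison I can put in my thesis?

Find a dose that kills about half your ordinary larvae, then give it to both kinds side by side and record deaths daily. An intermediate dose leaves room to see a difference in either direction. Allow about two months.

1. Grow clean spores. The product may contain additives and bacteria, so streak it on Sabouraud dextrose agar, subculture a clean colony, and grow for about two weeks at 25°C until green.

2. In a biosafety cabinet, harvest into sterile 0.05% Tween 80, vortex well, filter through sterile gauze and count on the hemocytometer. Plate some the day before each experiment, looking for at least 90% germination after 18 to 24 hours.

3. Run a pilot on the spares. Try tenfold steps from 10^4 to 10^8 spores per mL plus a Tween control, with 20 larvae each, dipping each for ten seconds. Choose the dose killing about half by day 10.

4. Set up four groups: germ-free and ordinary larvae, each with spores or Tween alone. Three independent runs with fresh spores, each using 40 infected and 20 control larvae per kind, take 180 of each. Match larvae by weight, since germ-free ones may grow more slowly.

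5. House larvae singly to prevent cannibalism, all in sterile containers with the same sterile bran at 25°C. Keep humidity high for the first two days so the spores germinate. Check germ-free status on extra larvae at the start and on controls at the end, by plating and 16S PCR.

6. Score for 14 days, blind if possible, counting larvae as dead when they don't respond to prodding. Surface-sterilise cadavers and keep them on damp filter paper, where green sporulation supports death by Metarhizium.

7. Record one row per larva, censoring survivors at day 14. Plot Kaplan-Meier curves and report the hazard ratio from a Cox model stratified by run.

Aim for control mortality below 10%. If germ-free controls die more often, include an interaction between rearing and infection, so general frailty isn't mistaken for susceptibility.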